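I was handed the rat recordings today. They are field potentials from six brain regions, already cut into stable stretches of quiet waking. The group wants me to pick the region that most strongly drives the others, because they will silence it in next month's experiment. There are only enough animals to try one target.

My ranking will only be as good as my arrows. I would normally use partial directed coherence (PDC), but a few nonlinear couplings can scatter false links across its whole network. The linear fit probably borrows other channels as proxies, and phase shuffling destroys those relationships too, so they pass as significant. I could nominate a false hub.

I therefore need two networks. I'll test PDC against at least 100 phase-randomised surrogates, then run partial mutual information on mixed embedding (PMIME). For each region, that means searching all plausible delays and adding whichever lagged signal gives the most new information about its future, until the gain is insignificant. Selected regions count as drivers.

If PDC is much denser and has different edges, I'll distrust all of it. Before ranking by PMIME, though, I must consider band-limited coupling, which can defeat it. If coupling looks both band-limited and nonlinear, I'll report the target as unresolved.

Findings vary between labs, so I'll first try both on known simulated networks resembling these recordings.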